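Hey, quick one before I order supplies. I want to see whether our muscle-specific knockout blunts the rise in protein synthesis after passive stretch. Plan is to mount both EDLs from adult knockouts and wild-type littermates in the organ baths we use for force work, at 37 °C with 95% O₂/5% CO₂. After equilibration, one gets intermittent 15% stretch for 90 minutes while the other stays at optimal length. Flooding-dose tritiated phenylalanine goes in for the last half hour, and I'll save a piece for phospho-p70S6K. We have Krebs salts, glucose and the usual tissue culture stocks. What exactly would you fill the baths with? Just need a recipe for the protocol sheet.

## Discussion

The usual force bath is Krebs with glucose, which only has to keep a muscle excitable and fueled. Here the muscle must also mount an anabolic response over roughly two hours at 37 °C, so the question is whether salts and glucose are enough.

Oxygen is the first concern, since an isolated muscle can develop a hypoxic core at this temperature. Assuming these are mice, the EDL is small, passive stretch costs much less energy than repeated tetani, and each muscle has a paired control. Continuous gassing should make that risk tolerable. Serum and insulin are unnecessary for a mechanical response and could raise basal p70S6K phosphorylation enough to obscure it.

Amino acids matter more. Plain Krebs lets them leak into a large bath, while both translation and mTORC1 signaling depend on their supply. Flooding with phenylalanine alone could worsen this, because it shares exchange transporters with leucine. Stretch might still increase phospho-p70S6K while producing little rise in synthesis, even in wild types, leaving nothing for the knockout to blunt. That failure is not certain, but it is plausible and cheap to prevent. Would the planned controls reveal it? The resting muscle only supplies a baseline, and a strong phospho-p70S6K band would make the bath look fine. Signaling shows that the stretch was sensed, but it cannot show that the medium supports extra translation.

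The natural remedy is to add amino acids to Krebs, and here reasoning runs out. Limited experimental evidence from stretched mouse EDL indicates that even Krebs with 25 mM glucose and 1× MEM amino acids can give increased phosphorylation without a detectable increase in synthesis, whereas high-glucose DMEM supports both. The responsible ingredient has not been identified. Supplemented Krebs would serve for blots alone, but this genotype comparison depends on incorporation.

The recommended fill is therefore serum-free, high-glucose DMEM (25 mM glucose) at 37 °C, gassed with 95% O₂/5% CO₂, with its pH checked after gassing. Use it for both muscles from a 30 minute equilibration onward, replacing it every 30 minutes. For the final 30 minutes, switch to DMEM containing 10 µCi/mL tritiated phenylalanine and 2.7 mM total phenylalanine, which means adding 2.3 mM.

Run a small wild-type pilot first and judge it by incorporation. Only once stretch clearly raises synthesis there can a flat response in the knockout be read as blunting.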